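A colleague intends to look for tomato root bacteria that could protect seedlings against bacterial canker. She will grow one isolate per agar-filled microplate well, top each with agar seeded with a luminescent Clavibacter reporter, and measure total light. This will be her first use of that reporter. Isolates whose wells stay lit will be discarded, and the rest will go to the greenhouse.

She risks discarding strong inhibitors, which can leave a shining rim of survivors in an overlay. Staphylococcus aureus reporters give considerably fewer false calls when added in broth. Hydrophobic antibiotics could be failing to reach the agar's edge, or that reporter's fainter glow in broth could make the cutoff easier to meet. Escherichia coli Xen14 gains little, so Clavibacter needs its own comparison.

She should image known producers and a fast-growing nonproducer in both formats, choosing broth if only the producers approach and reach background. Send only independently confirmed hits to the greenhouse.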